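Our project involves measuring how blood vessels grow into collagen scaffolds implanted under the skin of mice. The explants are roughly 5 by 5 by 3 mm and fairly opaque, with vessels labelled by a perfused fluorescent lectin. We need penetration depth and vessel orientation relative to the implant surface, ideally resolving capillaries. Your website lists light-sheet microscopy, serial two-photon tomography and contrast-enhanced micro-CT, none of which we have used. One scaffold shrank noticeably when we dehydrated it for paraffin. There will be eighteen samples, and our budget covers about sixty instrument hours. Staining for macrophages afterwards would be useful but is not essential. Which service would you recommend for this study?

I would recommend serial two-photon tomography. It images the block face and then slices it away, so it resolves capillaries throughout opaque samples without dehydration. The sections can also be collected for macrophage staining with F4/80 or CD68.

Your budget allows about three hours per sample after a six-hour pilot. Start with 1 to 2 µm pixels, 5 µm optical steps and 50 µm cuts. Whole explants may take too long at that sampling, so plan on two or three systematically placed strips running from surface to centre. Collagen's second-harmonic signal can help define the implant boundary.

Planes can drift sideways through a stack, skewing vessel angles by several degrees. Embed spherical fluorescent agarose beads around each explant, large enough to span several cuts, and extend the strips to include dozens per plane. Each bead's centre should stay put with depth, so if the pilot shows drift, fit all plane offsets from those centres and subtract them before measuring.

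Use a spare explant for the pilot to check lectin brightness, imaging depth and cutting, since collagen can tear or pull out of agarose. Fix overnight in 4% PFA, store dark in cold PBS, and leave a rim of host tissue with the skin side marked.

If it cuts poorly, switch to light-sheet microscopy with aqueous clearing, measuring the sample before and after because it may swell. That is faster for whole volumes, but dense collagen may clear incompletely, and solvent methods risk the shrinkage you have already seen. Micro-CT is better for larger vessels, as it cannot detect your lectin and capillaries are difficult to fill reliably with contrast agent.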